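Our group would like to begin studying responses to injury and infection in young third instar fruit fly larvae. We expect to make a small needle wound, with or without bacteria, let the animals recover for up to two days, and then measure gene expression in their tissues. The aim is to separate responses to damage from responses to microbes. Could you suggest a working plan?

The customary way is to puncture larvae in a drop of PBS, but at this stage gut and fat body can spill through the hole, costing you animals and tissue. Make mineral oil your first response to that loss, as it may keep the organs inside.

Apply any bacteria first, by a brief dip in a PBS suspension. Then puncture under oil, on the side of abdominal segment 7 or 8. Chill all groups in oil on ice for ten minutes and return them to fresh food. Reject larvae with extruded tissue, and require a melanized clot on each wounded animal you sample. Collect unwounded and sterile injury controls at each time, because damage alone can mimic some responses to infection.

Before scaling up, have one colleague alternate between PBS and oil for about 30 larvae each, using one needle, one site and the same chilling. Compare extrusions and next-day survivors with clots. Heavy losses in both call for work on depth and handling, while good recovery in both lets you keep PBS. If clearly more come through intact in oil, make oil your standard.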